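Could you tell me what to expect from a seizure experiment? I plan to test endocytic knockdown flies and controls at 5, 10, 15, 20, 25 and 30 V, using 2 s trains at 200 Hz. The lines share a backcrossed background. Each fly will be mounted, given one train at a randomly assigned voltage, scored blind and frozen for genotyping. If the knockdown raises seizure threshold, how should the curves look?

Genetic background is the usual objection, and your backcrossing deals with it.

Your list of voltages did make me pause, because a series of challenges can weaken an animal's response to the later ones. When a fly climbs such a ladder, the weak trains can apparently protect it from the strong ones, despite five-minute rests and to different degrees in different genotypes. That requires an earlier train in the same fly, however, and yours each receive just one.

You can therefore read the curves at face value. Plot the fraction seizing against voltage. A raised threshold should move the knockdown's curve to the right, with fewer flies seizing over the range where the control curve climbs. Go ahead as planned.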